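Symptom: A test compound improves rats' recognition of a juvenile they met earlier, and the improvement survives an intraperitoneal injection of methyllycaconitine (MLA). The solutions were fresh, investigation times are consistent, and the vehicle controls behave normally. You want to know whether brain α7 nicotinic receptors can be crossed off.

Record the result as inconclusive. MLA enters the brain poorly, and even 10 mg/kg may occupy only about a sixth of brain α7 receptors in mice, leaving plenty for an agonist. Repeat with a blocker chosen by measured brain occupancy, such as NS-6740, which can nearly saturate mouse receptors at 10 mg/kg subcutaneously. The MLA evidence is thin and varies between laboratories, so check forebrain radioligand binding in separate, identically dosed rats. Percent occupancy is 100 × (1 − treated specific binding/vehicle specific binding). Surviving improvement counts against α7 only after blockade is verified.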